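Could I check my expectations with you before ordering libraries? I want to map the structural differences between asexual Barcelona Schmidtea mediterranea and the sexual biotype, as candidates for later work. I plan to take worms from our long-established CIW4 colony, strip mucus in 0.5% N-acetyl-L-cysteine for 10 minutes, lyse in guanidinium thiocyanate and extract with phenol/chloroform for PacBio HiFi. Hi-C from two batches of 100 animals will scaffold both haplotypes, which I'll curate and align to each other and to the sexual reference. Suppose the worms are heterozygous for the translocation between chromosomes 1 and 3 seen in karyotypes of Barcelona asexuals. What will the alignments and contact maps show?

Following the DNA from the worm, the brief acetylcysteine wash removes mucus, and extraction loses or shears molecules without favouring either homologue. HiFi reads will therefore sample both arrangements. Assembly could break or switch haplotypes at repetitive breakpoints, but Hi-C contacts extend far beyond those repeats and should let you curate the joins. Because CIW4 is clonal, pooling animals reinforces the same karyotype.

Rearrangements could also have arisen during long culture. That is an unlikely origin for this translocation, since it is already known from Barcelona asexual karyotypes, although new variants would need checking in independent isolates before you generalise.

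Expect one haplotype with chromosomes 1 and 3 broadly matching the sexual reference, apart from any inversions or smaller differences. In the other, alignments will switch between chromosomes 1 and 3 at the breakpoints, against both the reference and the first haplotype. Mapping all Hi-C reads to the unrearranged assembly will give strong 1-to-3 contact blocks, brightest at the breakpoints and butterfly-shaped if the exchange is reciprocal, alongside normal contacts from the intact homologues. Phased reads on the correct diploid assembly should give continuous diagonals, with those blocks largely gone. Your plan should resolve this, so I would order the libraries.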